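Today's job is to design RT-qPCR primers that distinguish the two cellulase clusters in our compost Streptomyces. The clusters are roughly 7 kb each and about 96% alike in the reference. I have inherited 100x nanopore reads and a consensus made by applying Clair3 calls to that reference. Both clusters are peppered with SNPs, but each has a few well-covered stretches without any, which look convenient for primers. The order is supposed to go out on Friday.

Crowded SNPs within two long, similar clusters are what catch my eye. Reads may have crossed between copies during mapping, leaving depth intact but real alleles too diluted to call. My consensus would then show reference bases exactly where I want to prime. Before ordering, I will check those stretches for allele mixtures exceeding single-copy noise and try Medaka with our basecaller's model, whose benefit here is only lightly documented. Most importantly, I will rebuild each cluster from reads extending into unique flanking DNA, confirm that the mixtures disappear, and design against those sequences.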